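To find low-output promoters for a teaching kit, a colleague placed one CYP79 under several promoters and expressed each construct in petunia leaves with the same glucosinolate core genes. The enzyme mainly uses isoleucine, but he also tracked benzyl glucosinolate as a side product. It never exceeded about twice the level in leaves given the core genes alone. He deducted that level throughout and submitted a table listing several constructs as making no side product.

The table claims more than the measurements allow. Host benzyl glucosinolate can drop away when an active CYP79 is expressed, so each corrected entry may be too low by as much as the whole control value. A construct listed at zero could be responsible for its entire peak, and extra replicates would not reveal that.

He should restore the measured amounts and detection limits. Beside them belong the core-only control and a new control expressing an active CYP79 that does not use phenylalanine, all at equal strain doses. A lower signal in the new control would show that the background moves. This check matters because suppression has little evidence behind it, and that comes from another host.

Neither control should serve as a universal blank, since weakly expressed constructs may suppress less than strong ones. Instead, he can bracket each contribution between the construct mean minus the core-only mean, floored at zero, and the full construct mean. That bracket excludes sampling error and assumes host production does not rise. The kit should also specify the core genes, because another set could change the product proportions.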